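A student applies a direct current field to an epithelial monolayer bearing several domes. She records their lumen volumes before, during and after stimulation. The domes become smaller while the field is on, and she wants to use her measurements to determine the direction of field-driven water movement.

Question 1. Does the shrinkage establish outward transport?

It does not. The field also sets the monolayer migrating, which can deflate domes that would otherwise fill. Failure at the rim is the suspected cause. Because the error is systematic, measuring more domes cannot correct it.

Question 2. How should she redo the experiment?

She should halt migration and verify the halt locally. She titrates LY294002 around 25 µM on flat sheets, avoiding higher doses that reverse movement. With silicone stencils removed, she pretreats for an hour and maintains the dose, running field and sham with and without drug. She infers transport only from domes whose neighbors move less than a cutoff chosen from shams, blind to volume.

Question 3. What should she expect, and how can she check it?

Stationary domes should gain volume, relative to baseline, compared with drug-treated shams, because transport appears to be inward whichever surface lines the lumen. Support is limited to one line and one inhibitor, so she should plot volume change against local speed. Continued shrinkage indicates outward transport only once movement and leaks are excluded.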